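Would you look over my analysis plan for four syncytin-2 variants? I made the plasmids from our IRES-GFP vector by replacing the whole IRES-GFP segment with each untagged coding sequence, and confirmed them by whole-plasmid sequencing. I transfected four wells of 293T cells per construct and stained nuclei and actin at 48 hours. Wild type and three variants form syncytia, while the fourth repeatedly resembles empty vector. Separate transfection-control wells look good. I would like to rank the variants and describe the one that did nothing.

Most people would start by counting and measuring the syncytia on the plates they already have, and that is right here. Recloning becomes necessary when a negative or a ranking comes from a tagged protein or a transcript with a downstream IRES-GFP, since either can hide weak fusion. Your cloning removed that cassette and added no tag, so each protein is already expressed unmodified and alone.

Count syncytia over the same area in every well. For each construct that fuses, sample at least 30 syncytia across the four wells, and average two diameter measurements for each. Compare constructs with a Kruskal-Wallis test and then Dunn's test, and use frequency together with size to order them. Leave variants unranked against each other where the data do not separate them.

Describe the fourth variant as giving no detectable fusion in 293T cells at 48 hours. Your working wild type makes that negative informative. To explain it, go on to check whether the protein is produced and delivered to the plasma membrane.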